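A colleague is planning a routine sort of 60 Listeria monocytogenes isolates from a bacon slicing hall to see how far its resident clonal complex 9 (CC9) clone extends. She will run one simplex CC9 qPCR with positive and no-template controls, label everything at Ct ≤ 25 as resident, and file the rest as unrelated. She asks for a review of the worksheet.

The finished list could call true residents unrelated and unrelated isolates resident. Members of a CC9 clone can lack the target gene, lmo1118, and those test negative despite good controls. Weak signals from other complexes can also pass her cutoff. She should accept only clear positives, starting at Ct < 18 with 5–15 ng DNA per reaction, and test everything else for the hall's other known complexes. Replace “unrelated” on the worksheet with “unassigned”, confirm the species of whatever remains there, and sequence those isolates before ruling any out.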